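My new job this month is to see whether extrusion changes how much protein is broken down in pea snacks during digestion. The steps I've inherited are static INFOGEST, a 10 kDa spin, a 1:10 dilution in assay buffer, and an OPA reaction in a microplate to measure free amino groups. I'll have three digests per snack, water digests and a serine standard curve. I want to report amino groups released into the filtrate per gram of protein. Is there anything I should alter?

Seeing 10 kDa next to 1:10 makes me think of Caco-2 transport work. Digests conditioned that way lower the monolayer's electrical resistance within 2–4 hours, usually with MTT still looking healthy, and a leak can be read as absorption. For that sort of experiment I'd begin at 3 kDa and check resistance on our own cells, as the findings vary between labs.

But my wells will contain only filtrate, buffer and OPA reagent. This is a bioaccessibility measurement with no cells exposed, so I have no barrier to look after. A tighter membrane could also remove larger peptides that belong in the fraction I've been asked to measure.

I'll process the snacks and water digests identically, make sure the absorbances fall within the serine curve, and subtract the water value to account for the digestive enzymes' own contribution. Then I'll correct for dilution and digest volume and divide by the protein I put in. I'm keeping the 10 kDa filters and running the protocol unchanged.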